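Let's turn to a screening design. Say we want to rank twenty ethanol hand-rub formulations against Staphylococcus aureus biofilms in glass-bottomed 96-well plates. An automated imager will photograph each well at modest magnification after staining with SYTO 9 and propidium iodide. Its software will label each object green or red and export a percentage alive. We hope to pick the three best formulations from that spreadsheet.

The spreadsheet can only contain distinctions that the optics can make. In day-old S. aureus biofilms on glass, brief exposure to 70% ethanol can leave many cells as green rings with empty centres. They are probably damaged, but our imager may see just a green spot. A good formulation that produces many rings could then rank below a poorer one.

Results on this differ from one laboratory to another, and hand rubs contain more than ethanol, so we check before we rank.

Begin with replicate wells for the formulations, along with untreated and ethanol-killed controls. Recover and plate the cells from one set. Stain the other with about 5 µM SYTO 9 and 30 µM propidium iodide. Now comes the essential move: take those wells to a microscope that can show a cell's centre apart from its edge, preferably a structured illumination system.

Inspect green and red separately. Call the cells with green centres and no red I, those with red centres R, and the hollow ones H. If there are no rings, no ring correction is needed. If healthy wells have plenty, titrate SYTO 9 before you score. If rings grow more frequent as colonies dwindle, presume them damaged and try I/(I+R+H). Do that for each formulation, because the inflation from calling rings alive, 1+H/I, need not be constant across the plate.

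What if the automated imager is all you have? You still compare with colonies, because the error can also run the other way: nucleic acids outside cells can give intact ones a red shell. Provided staining does not understate survival, you can try presenting green as a ceiling on survival and red as a floor on damage.

So use the screen to spot substantial antimicrobial activity, and select the final three by colony count.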